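Mouse pups separated from their mothers and weaned early onto recovery gel are light and high in stress hormone. On moistened chow they stay near normal. The gel is poor in protein and vitamins, so malnutrition may be responsible. Whenever food is incomplete, its effects can be credited to whatever else is being studied.

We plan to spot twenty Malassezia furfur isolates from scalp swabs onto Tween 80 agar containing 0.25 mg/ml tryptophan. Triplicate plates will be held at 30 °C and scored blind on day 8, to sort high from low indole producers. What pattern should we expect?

Here too, everything is judged on one restricted diet. The agar stands where the gel did, and the label "low producer" where separation did. Expect that some capable isolates may stay pale, though how many is unknown.

Tween 80 agar can understate production at up to 0.5 mg/ml tryptophan, since colour depends on strain, carbon and inorganic sulfur as well as nitrogen. Its lack of added sulfur is a possible explanation. Whereas pups need complete food, these yeasts pigment best with tryptophan supplying the nitrogen.

1. Screen on peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan.
2. Photograph on days 4 and 8, and rank before colour saturates.
3. Retest pale isolates for about ten days on glucose, salts and lipid agar containing sulfate.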